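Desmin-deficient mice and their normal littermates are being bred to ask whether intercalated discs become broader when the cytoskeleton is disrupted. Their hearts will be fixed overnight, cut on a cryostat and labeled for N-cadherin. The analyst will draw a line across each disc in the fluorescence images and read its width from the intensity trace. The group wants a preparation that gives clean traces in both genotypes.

Each trace consists of a peak from antibody bound at the disc and a valley from background beside it. Peak divided by valley estimates signal-to-noise, and when the peak sinks into the background, its width becomes unreadable.

Peak height depends on epitopes remaining accessible after fixation. Prolonged paraformaldehyde treatment suppresses it, whereas glyoxal preserves it better, probably through lighter crosslinking. Additives then act on the same epitopes or their surroundings. In myocardium, the acetic acid customary in cell recipes makes the ratio several times smaller, and ethanol lowers it somewhat. Concentrated acidic mixtures also shrink the fibers being measured.

It follows that the fixative should contain only glyoxal and PBS. For a 3% solution, stock volume equals final volume × 3 ÷ stock percentage, so 60 mL takes 4.5 mL of 40% stock and 55.5 mL of PBS. Note the pH, clear the blood with PBS, perfuse the fixative and immerse overnight at 4°C before sucrose cryoprotection.

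Because this has not been widely tested, confirm the ratio against short and overnight paraformaldehyde fixation.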